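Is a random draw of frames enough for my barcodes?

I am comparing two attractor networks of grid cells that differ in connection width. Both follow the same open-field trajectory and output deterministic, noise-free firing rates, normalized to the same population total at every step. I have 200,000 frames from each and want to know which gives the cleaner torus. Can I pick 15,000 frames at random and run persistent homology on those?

Yes, a random draw suits these networks.

Frame selection can decide the outcome when you compare recorded grid cells with Poisson spiking simulations. Recordings reveal their torus at high population activity, probably because shared oscillations make those moments reliable. In plain Poisson simulations, the busiest frames probably concentrate chance spikes, and random frames work better. Such a comparison needs both selection rules and an oscillating control.

Your outputs have no noise, and their total is fixed. There are no population peaks or lucky spikes to select, and ranking frames by mean activity would only produce a tie.

Draw your 15,000 indices, check that they cover the arena, and use them for both networks. Keep the processing identical, for instance six principal components followed by density-based reduction to 1,200 points. Compute homology through H2, looking for two long H1 bars that coexist with one long H2 bar, and compare how clearly they stand above the remaining bars. Repeat with fresh draws to see whether the difference between networks exceeds the variation between samples.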